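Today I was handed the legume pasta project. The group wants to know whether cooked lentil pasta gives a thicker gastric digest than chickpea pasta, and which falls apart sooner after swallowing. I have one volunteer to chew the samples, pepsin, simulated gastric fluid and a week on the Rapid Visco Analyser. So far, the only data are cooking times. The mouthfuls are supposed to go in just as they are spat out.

What will actually be in my cup? It will be a sticky lump in thin liquid. A smooth wall offers no grip, so the paddle could carry that lump around, delaying breakdown and giving readings that poorly represent the digest. Trimming the paddle would probably make this worse. I need something stationary for the lump to break against.

So I will keep the standard paddle and attach three plastic baffles, each 1 × 1 × 50 mm, vertically to the wall, 120° apart. That narrows the gap from 1.9 mm to about 1 mm. I must check that the paddle turns freely and the strips hold in warm acid.

I will discard the first three mouthfuls while chewing and salivation settle, then measure bolus dry matter for each pasta. For about 25 ml, I need a bolus mass in grams of 3.1 divided by the dry matter fraction. I will add water to 25% solids, then dilute 1:1 with gastric fluid containing pepsin and enough acid for pH 3. Each run gets 120 minutes at 37 °C and 120 rpm, logged every second from the start, with triplicates in random order.

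The final baseline will tell me which digest is thicker. Brief spikes probably mean fragments above roughly 2 mm are catching at the baffles, so I will leave them unsmoothed and note when they stop. That suggests which pasta disintegrates sooner, without counting or sizing pieces.

These settings come from cereal foods and a single chewer, so I need a pilot. I will look for jamming or a lump riding on the paddle, adjust baffles or speed if needed, then fix both. After each digestion I will neutralise with bicarbonate and wet-sieve that day, from about 3 mm to 0.25 mm, to check breakdown. With the geometry altered, my viscosities will only be comparative.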